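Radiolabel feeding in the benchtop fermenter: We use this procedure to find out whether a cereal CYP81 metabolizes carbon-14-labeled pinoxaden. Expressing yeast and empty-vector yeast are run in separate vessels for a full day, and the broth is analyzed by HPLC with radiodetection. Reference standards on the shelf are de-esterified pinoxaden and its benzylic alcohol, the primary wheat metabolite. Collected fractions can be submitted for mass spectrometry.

1. Plan around the carboxylic acid. After ester hydrolysis, aryl methyl hydroxylation gives a primary alcohol that can oxidize further. Reductases can return aldehyde to alcohol, but acid formation is effectively irreversible. Counting only the radioactivity that coelutes with our alcohol standard could therefore score a working enzyme as dead.

2. Withdraw broth at 1, 3 and 6 hours as well as at harvest. The alcohol may appear only briefly. Support for an acid endpoint comes from a narrow range of conditions, so check it in our vessels.

3. Inspect the whole radiochromatogram of the clarified medium. Collect and count fractions if the signal is weak, because the product may hold little of the label.

4. Identify peaks that exceed the empty-vector run, since radioactivity alone does not reveal identity. Request [M+H]+ 347.160 for the acid, 331.165 for the aldehyde and 333.181 for the alcohol. These are the unlabeled ions. Confirm the assignment with fragment spectra or an authentic compound.

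5. Feed tralkoxydim to a side culture and analyze it by LC-MS. Turnover shows that the P450 is functional, although a pinoxaden negative could still be false.

6. Prepare microsomes whenever the fermenter result is negative, and run live cells whenever a microsomal result is negative. Neither format reliably catches every activity, so an inactive verdict needs both. If they differ, repeat at one dose and measure uptake, since poor entry into cells is a possible but unproven explanation.

7. Give the alcohol to empty-vector yeast. If acid appears, the host can complete the oxidation without the plant enzyme.

8. Report P450-dependent acid as evidence for the first hydroxylation. It does not show that the P450 catalyzes every step or that plants mainly make the acid. For specific activity, use microsomes with quantified P450, because broth peaks establish only turnover.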